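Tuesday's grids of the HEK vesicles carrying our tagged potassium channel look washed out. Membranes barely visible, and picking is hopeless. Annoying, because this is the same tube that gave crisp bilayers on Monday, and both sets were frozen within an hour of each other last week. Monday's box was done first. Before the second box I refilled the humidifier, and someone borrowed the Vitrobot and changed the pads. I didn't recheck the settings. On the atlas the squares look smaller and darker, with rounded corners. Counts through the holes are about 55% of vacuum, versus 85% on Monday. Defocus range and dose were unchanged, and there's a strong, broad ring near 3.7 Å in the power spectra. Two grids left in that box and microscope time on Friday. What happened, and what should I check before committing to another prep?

Your ice is almost certainly too thick, most likely because the second box was underblotted. Small, dark squares with rounded corners are typical of excess liquid, and 55% versus 85% transmission implies roughly three to four times the thickness, assuming the same aperture and energy filter settings. A broad ring at 3.7 Å fits lots of vitreous water, whereas crystalline ice would give sharp rings or spots. Monday's grids suggest the prep is fine.

There are three causes worth considering, likeliest first.

1. The borrower changed the settings. Compare blot time, force and number of blots with your usual values, and restore them.
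2. The pads or papers were badly seated. Refit them and watch a test blot to confirm that both papers contact the grid.
3. The papers got damp, perhaps after the refill. Wipe up any pooled water, fit fresh papers and check that the humidifier isn't overfilled or spitting.

Before Friday, I would do the following.

1. Check the Vitrobot and ask the borrower what they changed, which may settle it in five minutes.
2. Freeze a couple of buffer or liposome grids with your usual settings and screen them if you can. Normal ice would confirm that blotting is working again.
3. If any sample remains and has kept well, freeze four to six freshly glow-discharged grids. Use your original blot time, then 1 and 2 seconds longer, holding force constant. Without a record, start with 3 µL, 4 °C, 100% humidity and blots of 3, 4.5 and 6 seconds.

On Friday, load any remaining grids from Monday's box first, along with the new ones. The two leftovers are probably thick too, but each deserves a quick atlas. Look for the largest, brightest squares and collect where transmission is around 80% or better. Only make another prep if you have no usable grids and the stored vesicles have run out or deteriorated.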